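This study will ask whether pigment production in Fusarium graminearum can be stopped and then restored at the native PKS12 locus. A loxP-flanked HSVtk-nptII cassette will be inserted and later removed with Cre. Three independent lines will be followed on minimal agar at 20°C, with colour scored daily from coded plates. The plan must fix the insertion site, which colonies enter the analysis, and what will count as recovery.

**Insertion site.** The cassette will go 7 bp upstream of the start codon. This choice has the greatest bearing on the outcome. The full cassette silences the gene from there or from its short intron, but excision leaves a 34 bp loxP scar. In the intron, that scar can substantially impair function even when donor, branch point and acceptor are preserved. Upstream, it can be nearly harmless. An intronic design could therefore make a correctly excised line look like a failed reversal.

**Disrupted parents.** Transformants will be selected on 30 mg/L G418, confirmed for integration and pigment loss, and single-spore purified twice.

**Excision.** For each parent, 100 µL of protoplasts (10^8/mL) will be PEG-transformed with about 5000 units of Cre in place of DNA, alongside a no-Cre control. Of the finished mixture, about 6 mL, 600 µL will be plated in 15 mL of regeneration medium. After 2 hours, plates will receive a 15 mL overlay containing 123 µg/L 5-fluoro-2'-deoxyuridine (FdU). Colonies will be transferred after 4 to 7 days to minimal medium with 12.3 µg/L FdU. We will allow for losing up to about half at this transfer.

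**Inclusion.** Most survivors are expected to have excised correctly. They will enter the analysis on the basis of a three-primer PCR distinguishing wild-type, disrupted and excised alleles, regardless of their colour.

**Comparison.** Results on scar effects differ between labs, so recovery will be measured directly. Equal plugs of each excisant, its disrupted parent and the wild type will be grown side by side. We will report the first day of visible pigment and its intensity on each day, since a late line could eventually look normal.

**Decision.** We expect pigment to be largely restored. Excisants close to the wild type in both onset and intensity will be classed as recovered, and a consistent shortfall will lead us to rebuild the restored allele by scarless replacement.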